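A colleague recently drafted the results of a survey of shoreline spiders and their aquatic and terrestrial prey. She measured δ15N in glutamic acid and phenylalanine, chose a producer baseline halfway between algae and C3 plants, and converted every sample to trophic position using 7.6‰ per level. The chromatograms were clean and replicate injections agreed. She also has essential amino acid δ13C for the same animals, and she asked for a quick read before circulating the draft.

The main revision is that the spiders need their own enrichment term. They appear to raise the glutamic acid minus phenylalanine difference, D, by around 1.9‰ over their food. The draft therefore credits a whole feeding step as a quarter of one and understates every spider's trophic position (TP) by about 0.75. Good replication cannot reveal this bias. She should recalculate with:

TP = 2 + (D − β_mix − 1.89) / 7.64

This removes the spider's contribution and counts it as a full level. The divisor stays at 7.64 because the earlier transfers behave normally.

The halfway baseline should also be replaced, using β_mix = 3.4f − 8.4(1 − f). Her carbon data can supply each individual's algal protein fraction, f, and show whether the aquatic prey were supported by litter, which counts as terrestrial. Each 0.1 of error in f is worth about 0.15 in TP.

The insects keep the conventional form, TP = 1 + (D − β_mix) / 7.64, with their own fractions. Some may exceed 2 through omnivory or feeding on microbes, and she should not adjust the baseline to remove this.

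Her intervals should combine uncertainty in f and the measurements with standard deviations of 1.39‰ on 1.89, 0.6‰ on 7.64, 0.9‰ on 3.4 and 1.6‰ on −8.4.

Because the spider value rests on little evidence, particularly for web builders, I would ask for two checks. First, she should take spider D minus the D of the lowest prey, separately for the algal, living plant and litter channels. This is only a rough ceiling on enrichment, since intervening consumers inflate it, but a result far below 7.6‰ counts against her original assumption. Second, the revised spiders should lie about a level above their diet-weighted prey.

Finally, the draft should state that chains in which spiders eat spiders remain undercounted, and that the term applies neither to other predators nor to bulk δ15N.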